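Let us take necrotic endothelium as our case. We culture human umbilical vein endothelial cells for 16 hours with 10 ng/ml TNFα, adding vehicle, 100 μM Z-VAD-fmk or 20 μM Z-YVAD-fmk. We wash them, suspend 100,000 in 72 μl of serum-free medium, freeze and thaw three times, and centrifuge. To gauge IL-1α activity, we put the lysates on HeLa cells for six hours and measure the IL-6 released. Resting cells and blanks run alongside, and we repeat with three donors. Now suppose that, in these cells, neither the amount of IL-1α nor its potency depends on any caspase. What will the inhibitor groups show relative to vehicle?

We begin with what the assay measures. Freezing and thawing releases the cells' IL-1α, which acts on the HeLa IL-1 receptor to induce IL-6. Each lysate comes from the same number of cells in the same volume, and we have supposed that caspases affect neither the amount nor the potency of IL-1α. All three TNFα-treated groups therefore deliver the same IL-1α activity.

We might wonder about IL-1β, which uses the same receptor and does need caspase-1 for its usual maturation. Blocking that step could lower IL-6 and look like a loss of IL-1α. For this to happen, however, mature IL-1β would have to supply a substantial share of the activity in the vehicle lysate. Endothelial cells make little IL-1β compared with monocytes, and their cell-associated IL-1 activity is predominantly IL-1α. The IL-1β they retain is mostly inactive precursor, while mature cytokine released during the 16 hours is discarded when we wash. There is too little left for its loss to shift the result appreciably.

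The same wash removes most of the TNFα and free inhibitor. The HeLa cells thus meet only traces of either, and signalling from the IL-1 receptor to IL-6 does not require caspase activity in any case.

Blanks will give us the basal HeLa output, and resting lysates will show the activity present without stimulation. To the extent that TNFα increases IL-1α activity, the treated lysates will rise above those resting values, and that rise will survive both inhibitors. Absolute values may differ considerably among our three donors, so we compare each inhibitor with the vehicle from the same donor.

We expect both the Z-VAD-fmk and the Z-YVAD-fmk lysates to induce essentially the same IL-6 release as vehicle, within experimental scatter.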